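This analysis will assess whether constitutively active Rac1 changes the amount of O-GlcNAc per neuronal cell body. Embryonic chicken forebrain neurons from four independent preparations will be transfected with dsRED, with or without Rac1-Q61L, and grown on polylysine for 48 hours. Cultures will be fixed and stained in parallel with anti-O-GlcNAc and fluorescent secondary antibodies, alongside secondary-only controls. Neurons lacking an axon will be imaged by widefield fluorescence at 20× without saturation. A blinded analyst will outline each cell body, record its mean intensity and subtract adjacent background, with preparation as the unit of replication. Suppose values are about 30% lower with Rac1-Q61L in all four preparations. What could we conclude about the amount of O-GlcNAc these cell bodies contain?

A 30% fall in mean intensity would not establish that the cell bodies contain less O-GlcNAc. It would show less stain per unit of projected area, and the total could be unchanged or even higher.

Constitutively active Rac1 drives lamellipodial spreading, so larger, flatter cell bodies are expected specifically in the treated group. Widefield imaging at 20× collects light from essentially the whole thickness of a cell, and the same material spread more thinly looks dimmer. An area increase of about 43%, equivalent to only 20% in diameter, would explain the entire result. Blinding and background subtraction would not remove this effect, and it would recur in every preparation.

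We will therefore use the same outlines to calculate integrated intensity, multiplying each cell's area by its background-subtracted mean, and compare this across preparations with area reported alongside. Lower integrated intensity would support less O-GlcNAc per cell body. Unchanged integrated intensity with greater area would indicate that the cells had simply spread.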